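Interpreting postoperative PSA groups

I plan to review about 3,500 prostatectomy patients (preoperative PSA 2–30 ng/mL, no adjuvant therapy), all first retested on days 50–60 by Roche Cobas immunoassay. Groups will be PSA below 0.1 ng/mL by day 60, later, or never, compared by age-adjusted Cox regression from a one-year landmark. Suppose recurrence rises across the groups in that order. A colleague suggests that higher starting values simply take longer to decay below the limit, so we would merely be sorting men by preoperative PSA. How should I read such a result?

Once the prostate is removed, circulating PSA clears with a half-life of roughly two to three days. Falling from 30 to 0.1 ng/mL takes just over eight halvings, or about 25 days at the slower rate. By day 50, even your highest starting value would have decayed to roughly 0.0003 ng/mL, so your colleague's mechanism cannot be sorting these men. Anyone still at or above 0.1 has a continuing source of PSA, usually residual cancer or retained benign tissue. Higher preoperative values may be commoner in those groups because they accompany more extensive disease. Read the gradient as a real prognostic association: delayed or absent PSA clearance marks greater recurrence risk.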